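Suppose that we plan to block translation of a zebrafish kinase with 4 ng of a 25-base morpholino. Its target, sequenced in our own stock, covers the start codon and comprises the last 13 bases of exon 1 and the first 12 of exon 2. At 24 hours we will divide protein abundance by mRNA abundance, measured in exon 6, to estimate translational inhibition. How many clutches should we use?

Strain polymorphism is the usual worry, but the target has been sequenced in the fish that will be used. Less obvious is that the reagent was chosen against a finished molecule, while the cell also holds its precursor. Anything that binds part of a precursor, close to where it is cut and joined, may disturb its maturation.

Here each half of the target lies beside a splice site in the pre-mRNA. If the intron stayed in, an exon 6 assay would count defective transcripts as usable ones. Protein per transcript would fall, and we would credit the whole fall to blocked translation. More clutches would only make that overestimate more precise.

In Xenopus, a junction-spanning morpholino can cause intron retention with only about 12 consecutive bases paired, probably by obstructing the splicing machinery. The evidence is thin, so in zebrafish this is a suspicion to test. Moving the target wholly inside an internal exon is no guarantee either, since that can cause skipping.

Before fixing the number of clutches, run a pilot at 4 ng and 24 hours. Amplify DNase-treated, reverse-transcribed RNA from exon 1 to exons 2 and 3, looking for longer and shorter products, and add an intronic primer if the intron is long. A retention band must vanish without reverse transcriptase and be enriched over control-injected siblings. Sequence any abnormal product, and measure correctly spliced RNA against a reference transcript. Replicate the planned ratio only if splicing proves normal.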